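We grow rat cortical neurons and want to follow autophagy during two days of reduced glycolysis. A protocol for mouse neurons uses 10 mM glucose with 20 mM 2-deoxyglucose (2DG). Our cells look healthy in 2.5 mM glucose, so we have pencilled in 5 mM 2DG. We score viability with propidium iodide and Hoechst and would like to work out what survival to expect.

A quick calculation predicts equal survival because both recipes are 1:2. Expect instead more death at 2.5/5 mM, despite the smaller inhibitor dose.

Glucose (G) and 2DG (D) compete for transport and phosphorylation. With respective half-saturation constants Km and Ki, glucose flux is

v = Vmax × G / (Km + G + Km × D/Ki).

Substituting D = 2G gives

v/Vmax = 1 / (Km/G + 1 + 2Km/Ki).

The ratio fixes flux only if Km/G is negligible. Transporter Km values are millimolar, so flux falls as both sugars are diluted. Your healthy cultures have D = 0 and cannot show whether their glucose will suffice under competition.

That neurons die below a minimum flux is plausible but untested, and the thin mouse evidence sets no threshold for rats. Test 10/20, 5/10 and 2.5/5 mM for 48 hours in independent preparations, each against equal glucose with mannitol replacing 2DG. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei. Choose a mixture without excess death, confirm survival beyond two days, and check that it lowers NADH/NAD+ after about two hours.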